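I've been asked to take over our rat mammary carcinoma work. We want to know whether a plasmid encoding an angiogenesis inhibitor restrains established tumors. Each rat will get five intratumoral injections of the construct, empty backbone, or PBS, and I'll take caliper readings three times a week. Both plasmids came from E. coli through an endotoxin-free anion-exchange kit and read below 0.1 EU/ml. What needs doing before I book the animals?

I should repurify both stocks. The Limulus assay misses some bacterial immunostimulants, so my backbone could slow growth and I'd wrongly blame its CpG motifs. Triton X-114 extraction can remove most of that activity.

I'll bring each plasmid to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M, keeping all reagents endotoxin-free. Then I'll vortex in 0.03 volumes of TE-equilibrated detergent, ice for 15 minutes, warm at 37°C for ten, and spin at 400 × g for two at room temperature. I keep the top phase. After three extractions, I'll precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, redissolve in TE, and dilute in PBS.

The evidence is thin and comes from mice, so I need a rat pilot with PBS and one backbone batch before and after extraction, matched for dose and supercoiling. If extraction removes a growth delay, contamination is the likely cause. If the delay stays, I'll look at DNA sensing. Either way, extracted backbone becomes my main comparator.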